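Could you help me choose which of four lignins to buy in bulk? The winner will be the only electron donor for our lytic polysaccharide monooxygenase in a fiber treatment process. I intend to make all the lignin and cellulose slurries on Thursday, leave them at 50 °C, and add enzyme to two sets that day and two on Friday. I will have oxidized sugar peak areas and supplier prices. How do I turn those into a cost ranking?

Change the schedule first, because Friday's lignins could look unfairly expensive. A day spent warm with cellulose can depress oxidation although nothing leaves the tube. Store each candidate dry, then mix it, unwashed, with cellulose, buffer and enzyme at one sitting. After equal reaction times, divide the lignin cost per tube by the blank-corrected oxidized peak area, and favor the lowest.

This penalty rests on sparse, conflicting evidence. If production will involve holding slurry, compare replicate held and fresh mixtures of your winner, and allow holding only if the yield keeps up.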